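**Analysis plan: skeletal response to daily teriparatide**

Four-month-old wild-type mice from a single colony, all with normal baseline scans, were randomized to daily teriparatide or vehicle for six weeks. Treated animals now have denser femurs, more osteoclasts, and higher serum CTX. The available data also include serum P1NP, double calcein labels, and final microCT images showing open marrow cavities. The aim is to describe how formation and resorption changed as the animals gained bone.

**Interpretation.** A quick verdict of failed resorption, based on dense bone and numerous osteoclasts, would misread this experiment. That concern belongs to animals with unexplained dense bones, such as osteopetrotic mutants, in which many defective cells can accompany high CTX and a culture assay must decide. These are normal mice given a drug known to stimulate both formation and resorption. We will therefore treat CTX as an ordinary resorption marker and will not culture osteoclasts.

**Comparisons.** The mouse will be the unit of analysis. We will compare log-transformed CTX and P1NP between arms and report geometric mean ratios with 95% confidence intervals. Final bone density will be compared with adjustment for baseline. A reader unaware of treatment will count osteoclasts per bone surface and calculate bone formation rate as mineral apposition rate multiplied by mineralizing surface per bone surface.

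**Conclusion rule.** If calcein labeling confirms faster formation alongside the higher CTX and bone gain, we will report increased turnover with a balance favoring formation.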